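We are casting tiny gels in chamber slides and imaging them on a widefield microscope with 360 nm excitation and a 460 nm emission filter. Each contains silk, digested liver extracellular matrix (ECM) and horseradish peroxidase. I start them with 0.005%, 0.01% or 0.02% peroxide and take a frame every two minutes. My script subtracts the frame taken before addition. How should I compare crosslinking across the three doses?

Give every peroxide dose its own ECM-only chambers, with enzyme included. The reaction can darken ECM for something like ten minutes, and stronger peroxide darkens it further. Your script could therefore penalize the highest dose most. A chamber without peroxide would not reveal the problem.

Also prepare silk-only chambers and enzyme-free ECM chambers at each dose. Keep depth and exposure constant, so that the latter show drift and photobleaching.

For each dose, average the reacting ECM traces and find the darkest time point. Measure each ECM chamber's gain from that frame onward, and note how far it fell beforehand. You cannot resolve crosslinking during the fall. Your existing subtraction can stay for silk and blends, provided dilution is negligible.

Now plot each blend next to the sum of its silk and ECM gains. They may differ, because silk could protect the ECM or crosslink with it. Add each dose's fall to its blend plateau, and leave the ranking open if the order changes.

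This rests on limited plate-reader evidence from another tissue. If your liver ECM never darkens, your script is adequate.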